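When does a weak response mean that little is there? Cultured human T cells can show falling antibody staining for the receptor TIM-3 even as their total supply rises. Older cultures keep much of it inside the cells, beyond the reach of antibodies applied to the surface.

Likewise, a fatty acid fed to lipid-deficient worms may fail to prevent developmental arrest, although its methyl ester works at the same dose, possibly by crossing membranes better. In each case, a failure of delivery can pass for a fact of biology.

Consider a worked case.

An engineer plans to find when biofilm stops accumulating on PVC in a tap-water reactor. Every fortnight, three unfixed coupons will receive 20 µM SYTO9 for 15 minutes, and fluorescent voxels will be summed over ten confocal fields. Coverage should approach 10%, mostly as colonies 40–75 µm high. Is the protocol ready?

Like the antibody and the lipid, the dye has to travel inward before it can report anything. The obstacle here is probably a whole colony's cells and matrix, rather than a single membrane. Despite their modest height and coverage, such colonies can stain only at the edge. More is missed as they enlarge, so the engineer could announce a plateau during a four- to tenfold rise in cells.

The protocol needs additions. On the most developed biofilm, try longer or stronger staining until interiors stop brightening, though this remedy is unproven. At every sampling, view the biggest colonies in XZ and YZ, since projections conceal dark cores. Reserve part of each coupon for sonication, cell counts and intracellular ATP, and accept a plateau only if those level off too.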